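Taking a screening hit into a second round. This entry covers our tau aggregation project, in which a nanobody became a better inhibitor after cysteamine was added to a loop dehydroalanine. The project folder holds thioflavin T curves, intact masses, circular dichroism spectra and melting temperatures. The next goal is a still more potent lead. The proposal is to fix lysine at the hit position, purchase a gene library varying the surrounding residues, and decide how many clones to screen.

The hit passed through dehydroalanine, so its alpha carbon is now a D/L mixture. Every library clone will be L. The improvement may require the D epimer or a chemically induced loop rearrangement, and nothing in the folder excludes either. Assume that the lysine template lacks the gain and may fall below the parent. This caution rests on narrow evidence, with no established cause, so settle it experimentally.

1. Hold the library order and make the single lysine mutant. Run it in one dilution series with the parent, the hit and mutant exposed to the entire modification procedure. This is the deciding experiment, and the exposed mutant shows whether processing itself helps.
2. Put the adduct at adjacent positions, because similar gains there would suggest a general charge effect. Confirm that treated parent keeps its mass, to rule out reaction at native disulfides.
3. Fit unseeded curves for k₊kₙ and k₊k₂, where k₊ is the rate constant for elongation, kₙ for primary nucleation and k₂ for secondary nucleation. Isolate elongation with about 30% preformed seeds. Accept lysine as a replacement only if dose response and mechanism both agree, since similar delays can have different causes.
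4. Meanwhile, supply the project chemically. Incubate reduced, desalted cysteine precursor at 75–100 μM with 500 equivalents of 2,5-dibromohexanediamide for five hours at pH 8 and 37°C. Add 500–1,000 equivalents of polar thiol, allowing about an hour at an accessible site. These are small-scale conditions, so follow conversion by LC-MS. Reassay larger batches, because epimers weigh the same.
5. Build round two from close relatives of cysteamine, such as its dimethylated analogue, checking inhibition and melting temperature. This retains the route that produced the improvement.
6. If the cause matters, alkylate the precursor with 2-bromoethylamine. This proposed control gives the identical side chain in the L form alone.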